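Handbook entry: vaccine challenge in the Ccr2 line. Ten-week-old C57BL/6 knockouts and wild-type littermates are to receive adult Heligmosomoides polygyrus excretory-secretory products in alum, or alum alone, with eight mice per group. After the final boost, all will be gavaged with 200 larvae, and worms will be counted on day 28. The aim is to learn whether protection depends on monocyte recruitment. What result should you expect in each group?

1. Pilot for survival before filling the groups, because you should expect no day-28 result from the alum-only knockouts. They die or need culling with intestinal bleeding at days 7–9. Vaccinated knockouts survive and clear their luminal worms, as vaccinated wild types do, while alum-only wild types stay infected. Without the knockout baseline, you cannot test the genotype-by-vaccine interaction. Give the intended dose to a few knockouts from each treatment and to co-housed wild-type littermates.

2. Observe until day 14 with agreed humane endpoints. Check most often on days 6–10, which bracket the expected losses.

3. Add uninfected depleted mice if you adapt this protocol to clodronate. About two-thirds of vaccinated, challenged mice can die with haemorrhage on that treatment, possibly from phagocyte loss or from drug toxicity.

4. Note who becomes ill, since this tells you what to change. Bleeding restricted to infected deficient mice marks groups you may lose. Illness without infection points to the treatment. Illness in undepleted wild types points to the dose or colony. If everyone stays well, four groups remain reasonable, with continued monitoring because a small pilot misses modest mortality.

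5. If only alum-only knockouts are affected, make vaccinated knockouts versus vaccinated wild types the primary comparison. This asks whether luminal clearance persists without CCR2. Retain alum-only wild types to confirm the challenge, and inspect the gut wall, where live worms can remain.

6. If you need the vulnerable group, first try collecting it and its comparators on days 5–6. That precedes the losses and measures larval establishment, though not expulsion. For late counts, pilot a reduced dose in every group to see whether it prevents deaths.

7. Tabulate mice challenged, culled, found dead and counted beside each worm burden. A few survivors may be unrepresentative, so base your conclusion on the groups that stay intact.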